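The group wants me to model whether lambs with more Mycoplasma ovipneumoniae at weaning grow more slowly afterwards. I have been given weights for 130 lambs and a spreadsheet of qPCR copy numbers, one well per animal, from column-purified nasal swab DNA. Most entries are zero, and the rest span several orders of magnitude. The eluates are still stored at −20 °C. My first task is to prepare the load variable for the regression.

Purified nasal DNA from sheep can inhibit qPCR enough to erase a real signal. My zeros may therefore include heavily infected lambs. If snottier lambs give dirtier extracts, the sickest could even appear least infected, distorting the growth relationship.

Before fitting anything, I need every eluate rerun as it is and at 1:10, with specific amplification in either counted. The positives could multiply, though that expectation comes from limited work with one dye assay.

I'll compute ΔCq as diluted minus neat. Values near 3.3 let me keep the neat estimate. Where ΔCq is clearly lower, or only the dilution amplifies, I'll use ten times the diluted copy number, once a spike or further dilution shows that the inhibition has cleared. Comparing dilution-only with neat-only detections will tell me how much the spreadsheet missed. Looking only at double positives would hide the worst cases.

I'll label the variable nasal shedding, because the remaining zeros may still conceal most carriers. For a claim about infection and growth, I want nasopharyngeal samples, which are richer in target and less inhibited.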